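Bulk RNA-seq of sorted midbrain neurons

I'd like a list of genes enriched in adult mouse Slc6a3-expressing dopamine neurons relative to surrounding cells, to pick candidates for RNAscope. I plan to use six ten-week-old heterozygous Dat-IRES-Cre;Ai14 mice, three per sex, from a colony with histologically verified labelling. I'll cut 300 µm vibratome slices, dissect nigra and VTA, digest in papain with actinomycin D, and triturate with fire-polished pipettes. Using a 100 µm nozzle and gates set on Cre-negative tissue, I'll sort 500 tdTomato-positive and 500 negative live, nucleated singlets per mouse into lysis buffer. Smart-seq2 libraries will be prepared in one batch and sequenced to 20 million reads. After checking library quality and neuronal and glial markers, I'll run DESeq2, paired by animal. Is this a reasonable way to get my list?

A misleading list could emerge from excellent libraries if the sorted cells were not what their fluorescence implied. Ai14 records any past Cre activity, so cells that expressed Slc6a3 only during development would remain red. However, labelling in this colony has been verified histologically, and the dissection excludes most distant labelled populations. The knock-in allele can modestly reduce transporter expression, but heterozygotes are unlikely to lose the large differences that distinguish cell types.

Dissociation offers a less visible route to error. Fragments of red dendrites can stick to other cells, which gates set on Cre-negative tissue cannot anticipate, and free RNA travels with each droplet. Ai14 cell bodies are very bright, however, and selecting live, nucleated singlets removes most debris. Residual carryover would mainly dilute enrichment, while substantial contamination would appear in the glial markers. Actinomycin D limits transcription induced by digestion, and 500 cells is ample for Smart-seq2.

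Selective survival deserves the most weight. Adult neurons tolerate trituration poorly, so the negative fraction will probably be rich in glia, and some enriched genes will be broadly neuronal. That would undermine a claim of specificity against neighbouring neurons, but the stated comparison is with surrounding cells. The marker checks will show the imbalance, and RNAscope will reveal each candidate's distribution in intact tissue. Likewise, preferential loss of fragile nigral neurons could hide some subtype genes, but a candidate list need not be exhaustive.

The analysis suits the material. Pairing by animal accounts for baseline differences in sex and dissection, and one library batch keeps preparation separate from cell identity. Dopamine neurons contain more RNA than small glia, so fold changes will describe relative transcript abundance, which is appropriate for ranking candidates.

The plan should go ahead as written. The remaining risks are some missed subtype markers and some broadly neuronal hits, and neither defeats its purpose. It is very likely to produce a useful list for RNAscope.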